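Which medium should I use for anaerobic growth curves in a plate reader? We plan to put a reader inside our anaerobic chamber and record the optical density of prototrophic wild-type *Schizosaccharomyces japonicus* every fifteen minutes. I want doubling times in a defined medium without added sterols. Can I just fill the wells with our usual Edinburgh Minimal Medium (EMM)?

First test whether EMM sustains growth after an anaerobic passage at your reader's temperature. This yeast needs no added sterols and can approach aerobic rates in anaerobic EMM at 37 °C, but laboratories get different results, including no growth. Nobody knows why.

Grow cells overnight in air, preculture anaerobically in the same medium purged of oxygen, and inoculate replicate wells as exponential phase ends. Do this in both EMM and yeast extract with supplements (YES), with aerobic EMM alongside. Passage viable *S. pombe* anaerobically in both media too. It should stop after a few divisions. If it continues, check for oxygen and repeat.

Keep EMM if it passes. If *S. japonicus* also fails in YES or air, check strain, media and setup. If only anaerobic EMM fails, even during preculture, use yeast nitrogen base without amino acids plus 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine and 75 mg/l each of uracil, histidine and leucine. This works anaerobically at 30 °C. Confirm growth in your wells, then collect your curves.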